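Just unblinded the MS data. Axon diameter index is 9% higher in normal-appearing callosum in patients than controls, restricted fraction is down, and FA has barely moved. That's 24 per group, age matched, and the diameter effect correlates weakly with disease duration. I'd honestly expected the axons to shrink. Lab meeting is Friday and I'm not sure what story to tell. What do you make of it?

My best bet is loss of axons, particularly thin ones, perhaps with swelling of the survivors. Small fibers are especially vulnerable in MS. The index is heavily weighted toward large axons, so it can rise through selective loss or a little swelling. Nearly unchanged FA is compatible with this, since well-aligned surviving fibers keep anisotropy high.

The main alternative is a fitting effect. Demyelination and extra free water change the signal outside axons, and the model can misread that as larger diameter. Before Friday, simulate your protocol with diameter fixed, using the patients' restricted fraction, SNR and a range of extra-axonal diffusivities, then refit. If that produces much of the 9%, lead with restricted fraction and treat diameter as unresolved. Remember that restricted fraction is T2 weighted, so it is only a proxy for density.

Gliosis is another plausible, though unproven, contributor, since thick glial processes could read as large axons. If you have two densely sampled shells at b ≥ 6000 s/mm², compare diameters from the spherical mean and spherical variance (the second-order harmonic signal). They should agree if only axons contribute. Glial processes can raise both, usually the first more, so a wider gap in patients would hint at non-axonal signal.

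Next, check partial volume and data quality, because patients often have thinner callosa and move more. Erode the masks by a voxel, dilate the lesion exclusions, and compare motion and SNR between groups. Then rerun the comparison with one value per person, adjusting for age, sex and motion. An effect that survives in the callosal core is much more convincing.

I wouldn't lean on disease duration. With 24 patients, a correlation needs to be about 0.4 just to reach significance, and duration is a poor measure of accumulated damage. Lesion volume and callosal area are useful exploratory comparisons.

For the meeting, show individual points for all three measures, with confidence intervals on the differences. I'd say, "Normal-appearing callosum shows lower restricted fraction and a higher diameter index despite little change in FA, consistent with small-axon loss, swelling or both, though glia may contribute." Mention that you predicted shrinkage, and that separating these will probably take histology.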